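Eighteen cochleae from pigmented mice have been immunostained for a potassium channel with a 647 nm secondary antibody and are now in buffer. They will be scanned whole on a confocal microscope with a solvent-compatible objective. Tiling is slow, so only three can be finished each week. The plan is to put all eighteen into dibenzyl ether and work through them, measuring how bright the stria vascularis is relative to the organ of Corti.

The last cochleae would spend six weeks in dibenzyl ether (DBE). After one to two weeks there, the stria develops its own growing fluorescence at 647 nm, and especially at 790 nm. This light comes from the tissue in focus, so a pinhole cannot reject it.

Call true strial labelling S, organ of Corti signal C, and the added fluorescence A(t). The measured ratio is S/C + A(t)/C. A stable dye preserves S, yet A can exceed S. Neighbouring tissue lacks A, so subtracting its background leaves the error intact.

The storage time t must therefore stay short. Begin dehydrating three cochleae about three days before each week's scanning, and finish them within a week of entering DBE. Keep the others dark at 4 °C in PBS with azide, a sensible but untested hold. Alternatively, clear in ethyl cinnamate, which is stable for several weeks, if your label shows through the extra pigment. Never rock the samples, as this can rupture the organ of Corti.

These timings are approximate, so track A(t) in controls lacking primary antibody.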